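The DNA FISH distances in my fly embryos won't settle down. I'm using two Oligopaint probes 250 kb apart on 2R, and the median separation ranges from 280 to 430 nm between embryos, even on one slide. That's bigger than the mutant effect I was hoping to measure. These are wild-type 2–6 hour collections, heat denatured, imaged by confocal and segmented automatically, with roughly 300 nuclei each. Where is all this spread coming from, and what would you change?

My best bet is developmental stage. A 2–6 hour collection runs from about cellularization to germ band extension, while nuclei change shape, chromatin domains mature and homolog pairing increases. Pairing also affects the measurement: merged homologs give an averaged centroid, while separate ones let the software match probes from different chromosomes. With 300 nuclei each, sampling noise is unlikely to explain your range.

Start with your existing images. Stage each embryo by morphology and DAPI, exclude mitotic domains, and compare the same region, such as lateral ectoderm. Analyze nuclei with one spot per color separately from those with two, dropping ambiguous matches. Plot median distance against stage and paired fraction. If either explains the spread, switch to one hour collections after a prelay, age them at 25°C, and select one stage by eye.

The next suspect is optics and segmentation, particularly if distance tracks depth or brightness. Check 50 nuclei by hand in the most extreme embryos, and recalculate using only xy distances. If the embryos then agree much better, suspect axial error or nuclear orientation. Image the layer nearest the coverslip in index-matched mountant, take z steps of about 150–200 nm, and fit spot centers with 3D Gaussians. Labeling one locus in both colors lets you correct chromatic shift and measure your error floor.

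Uneven fixation or heat damage comes third, and is likely if the high-distance embryos have swollen nuclei or ragged DAPI for their stage. Fix for 20 minutes in fresh 4% formaldehyde with heptane and vigorous shaking, control denaturation in a thermal block, and mount with spacers.

For the mutant comparison, hybridize both genotypes together, using a marker to distinguish them. Treat the embryo as the replicate, starting with 10–15 per genotype across three collections. If the spread persists, add a third probe to measure a neighboring, unaffected interval as an internal reference.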